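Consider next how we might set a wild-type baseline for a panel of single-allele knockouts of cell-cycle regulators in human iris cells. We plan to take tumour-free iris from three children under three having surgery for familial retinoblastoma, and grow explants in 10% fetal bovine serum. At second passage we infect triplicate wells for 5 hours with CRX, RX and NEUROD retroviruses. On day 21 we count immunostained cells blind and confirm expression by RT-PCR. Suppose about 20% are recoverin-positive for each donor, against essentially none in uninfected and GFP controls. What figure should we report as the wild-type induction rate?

Let's start with whose cells these are. Familial retinoblastoma means that each child almost certainly inherited one defective RB1 allele. The tumour has lost the second copy, but the first hit is present throughout the body. Choosing tumour-free iris therefore avoids cancer cells while still giving us RB1 heterozygous cells.

Does that matter if one good copy remains? Heterozygous tissues mostly develop normally, so the induction rate could be close to normal. However, RB controls cell-cycle exit and participates in photoreceptor differentiation, and our retroviruses need dividing cells. A dosage effect could plausibly move the rate in either direction, and we can't size it from these data. More decisively, our panel asks whether losing one allele of a cell-cycle regulator matters. Assuming that it doesn't for RB1 would assume the answer to our own question, and any further knockout made in these cells would be a double mutant.

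Our controls don't resolve this. The uninfected and GFP wells show that recoverin induction depends on the factors, while agreement among donors shows reproducibility in three children who share the same affected gene.

So we have no wild-type rate to report. We can report about 20% recoverin-positive cells at day 21 in iris cultures from presumed RB1 heterozygous donors, and confirm their genotypes. For the baseline, we need age-matched iris with two verified normal RB1 alleles, or corrected isogenic cells, taken through the same protocol. Only that measurement can tell us whether wild type is also 20%.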